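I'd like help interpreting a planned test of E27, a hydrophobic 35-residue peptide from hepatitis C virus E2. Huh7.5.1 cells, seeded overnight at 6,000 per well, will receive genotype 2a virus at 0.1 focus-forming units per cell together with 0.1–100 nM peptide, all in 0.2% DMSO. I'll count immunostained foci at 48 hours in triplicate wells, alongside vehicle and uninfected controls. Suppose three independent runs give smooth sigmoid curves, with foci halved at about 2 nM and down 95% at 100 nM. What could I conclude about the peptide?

Focus reduction assays grew up around antibodies and soluble inhibitors, so I ask whether a hydrophobic peptide meets the same assumptions: it must stay available in solution and leave the cells able to support infection.

Hydrophobic peptides can damage membranes, and dead cells make no foci. But that usually takes micromolar concentrations. At roughly 4 kDa, 2 nM is only about 8 ng/mL, and even the top dose is about 0.4 µg/mL. For toxicity to explain the curve, the peptide would have to disable around half the cells at a concentration roughly a thousandfold below the usual lytic range. That is unlikely, and cell loss sufficient to remove 95% of foci would be obvious in the stained wells. The 0.2% DMSO is mild and matched throughout. A nuclear count would document cell health, but I would not expect it to change the reading.

The peptide could also stick to plastic or serum proteins. That would lower its free concentration and make it appear less potent, so it could not create the inhibition.

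I would conclude that E27 is a potent, dose-dependent inhibitor of this genotype 2a virus in Huh7.5.1 cells, with a nominal EC50 of about 2 nM and 95% inhibition at 100 nM. Its E2 origin makes an effect on entry plausible, although adding it with the virus and reading at 48 hours does not identify the step. That would take time-of-addition or pseudoparticle experiments.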